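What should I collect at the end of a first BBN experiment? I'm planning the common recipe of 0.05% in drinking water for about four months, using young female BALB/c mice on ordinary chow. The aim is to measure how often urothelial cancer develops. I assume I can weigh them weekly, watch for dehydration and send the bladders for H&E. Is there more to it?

Yes. Collect the kidneys and ureters, because bladders alone may miss most of your cancers. In Japan SLC BALB/c females eating Oriental Yeast MF, over 80% of evaluable animals develop cancer of the renal pelvis or ureter by 17–20 weeks, and under 20% develop it in the bladder. They also become very thin while drinking normally and die early. The upper tract cancer is the probable culprit, though benign obstruction or toxicity may account for some deaths.

Start by matching the animal to the organ. Keep BALB/c females for upper tract work, and buy C57BL/6J males for bladder work. C57BL/6J females won't have tumors at either site this soon.

Next, pick one diet and write it down. Purified AIN-93G lacking added alanine, introduced a week ahead of BBN, prevents the wasting and virtually all upper tract cancer through week 17, yet nearly half get bladder cancer. The mechanism is unresolved. Stay on chow if you want upper tract tumors.

Then run a small pilot from 6–7 weeks of age, measuring water intake as well as weight. Up to roughly one in three may die unexpectedly. At decline, death or week 17, section both renal pelves, both ureters from end to end, and the bladder. One side is often spared, so never sample just one. Process mice found dead too. If some are unusable, calculate incidence once with them counted as negative and once as positive, and report that range.

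Is keeping them on chow sure to give you an upper tract model? No. Whether other suppliers, chows, facilities or doses behave the same way is an open question, which is why you pilot.

If your mice stay well and have no upper tract tumors, recheck feed, supplier and BBN consumption. If they sicken without those tumors, investigate other causes. If they sicken with invasive upper tract cancer, continue with that model, or change to C57BL/6J males if you need bladder tumors.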